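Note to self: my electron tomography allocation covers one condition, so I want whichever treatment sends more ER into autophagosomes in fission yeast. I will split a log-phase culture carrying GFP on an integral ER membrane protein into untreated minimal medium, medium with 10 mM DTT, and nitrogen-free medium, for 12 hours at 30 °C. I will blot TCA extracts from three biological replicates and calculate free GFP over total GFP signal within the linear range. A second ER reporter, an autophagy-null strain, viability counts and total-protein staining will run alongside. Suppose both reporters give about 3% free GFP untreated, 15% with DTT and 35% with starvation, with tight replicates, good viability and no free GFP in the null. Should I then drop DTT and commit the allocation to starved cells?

A gap of 35% against 15% is too large to blame on noise with tight replicates. Taking a ratio within each lane, in the linear range, deals with loading and saturation. TCA limits cleavage during extraction, good viability argues against dying cells, and the clean null shows that the free GFP requires autophagy. Agreement between two reporters makes a quirk of either protein unlikely. I would believe that both treatments send ER to the vacuole.

Ranking them takes more. The free GFP band appears only after the autophagosome has fused with the vacuole, its inner membrane has been broken down, and proteases have cut the reporter. ER that has been captured but not digested still runs at full length, as though it had never moved. Are those later steps equally efficient in my two treatments?

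I have reason to doubt it. Nitrogen starvation raises the vacuole's degradative capacity. DTT prevents disulfide formation in the ER, where vacuolar proteases fold on their way to the vacuole, so twelve hours at 10 mM could leave it short of working enzymes. Both reporters would suffer equally, the null would still show nothing, and the cells could remain viable.

The effect could be large enough to reverse my choice. If DTT sent 45% of the reporter into autophagosomes but only a third of that was cleaved, I would see exactly 15%. Starvation could send 35%, cleave nearly all of it, and appear to win. I would then discard the condition with more captured ER, and with more of it left intact for tomography. That requires cleavage to be more than twofold worse in DTT, which is plausible but far from certain.

Starvation may still be the better treatment, but I will not commit on this blot alone. I will first repeat the comparison in a strain lacking the vacuolar proteases Isp6 and Psp3, so that cargo persists under both treatments, and measure by fluorescence microscopy the share of reporter accumulating in vacuoles. The allocation will go to whichever treatment delivers more there.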